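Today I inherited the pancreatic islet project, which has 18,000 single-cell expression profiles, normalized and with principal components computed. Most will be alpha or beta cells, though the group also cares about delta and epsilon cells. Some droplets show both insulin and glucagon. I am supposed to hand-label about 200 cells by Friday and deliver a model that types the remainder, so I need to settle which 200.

The usual cautious move would be to label somewhat uncertain cells, near the 75th percentile, to stay clear of doublets. Yet on filtered data that generally does worse than choosing blindly, perhaps because it never visits the hardest boundaries and samples little else. I will therefore handle the mixed droplets with a separate doublet filter. Then I will fit a small starting model, rank cells by the entropy of their predicted probabilities, −Σ p log₂ p, and label the highest ten before each refit. If one looks artificial, I will skip only that cell.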